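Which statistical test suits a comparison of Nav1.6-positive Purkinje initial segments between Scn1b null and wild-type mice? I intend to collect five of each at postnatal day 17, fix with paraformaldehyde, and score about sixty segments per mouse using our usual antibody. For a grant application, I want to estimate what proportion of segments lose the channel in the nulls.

A segment gets scored positive when fixation, antibody and channel content together give enough signal to see. Compare per-mouse values, but recognize that no test turns that score into channel loss. A paraformaldehyde deficit can disappear under other conditions: in glyoxal, a suitable antibody marks almost every Purkinje segment in both your genotypes.

If fixation conceals the epitope or your antibody binds poorly, a gap could be artificial. If nulls have less Nav1.6, a faint stain could miss what remains.

Test both fixatives with your antibody and a different one, allowing at least three mice per genotype per fixative. Begin with the different antibody on tissue perfused and postfixed overnight in 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0. Hold the landmark constant. Kv1.2-positive pinceaux are one option once confirmed in both genotypes. Score blind, measuring unsaturated intensity too, because matching percentages can hide unequal amounts.

Put this comparison in the grant, and leave out any estimate of loss unless the gap persists with a second protocol that stains nearly all wild-type segments.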